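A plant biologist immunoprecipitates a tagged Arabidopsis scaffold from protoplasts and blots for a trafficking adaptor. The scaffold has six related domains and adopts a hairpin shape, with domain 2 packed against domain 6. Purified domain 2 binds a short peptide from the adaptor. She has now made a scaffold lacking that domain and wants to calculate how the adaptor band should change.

Below saturation, each site captures adaptor in proportion to its accessible fraction, f, divided by its dissociation constant, K. Recovery therefore roughly follows Σ(f/K).

Deletion subtracts f₂/K₂, but it may also release the hairpin, adding Σ(Δf/K) over the surviving sites. Simple subtraction misses this gain. Whenever the gain exceeds the loss, removing a genuine site strengthens the band.

If wild-type is mostly closed and its other domains recognise the peptide, she should therefore favour an increase. Both conditions need checking, using an independent opening mutation and isolated domains, respectively.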